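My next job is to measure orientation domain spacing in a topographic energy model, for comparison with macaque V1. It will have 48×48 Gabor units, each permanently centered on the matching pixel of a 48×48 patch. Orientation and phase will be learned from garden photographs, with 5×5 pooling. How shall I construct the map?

I'll be treating an array of units as a piece of cortex, which goes wrong if order in the array comes loose from order in the scene. In topographic ICA, filters learn where to look, and remote clusters end up sharing image locations. Its grid domains then disappear when the units are drawn at their receptive-field centers.

That requires centers that can move, and mine can't. Learning changes only orientation and phase, so a unit's row and column are its visual coordinates. The grid map and the visual-space map are one and the same.

I'll therefore color the grid cyclically by orientation modulo 180°, and estimate the spacing of any domains from its spatial autocorrelation. With exact retinotopy built in, the grid is the right thing to compare with cortex.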